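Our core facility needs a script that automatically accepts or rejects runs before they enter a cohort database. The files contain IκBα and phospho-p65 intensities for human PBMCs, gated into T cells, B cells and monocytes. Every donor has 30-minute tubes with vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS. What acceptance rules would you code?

The usual first draft tolerates a partial T cell response because ionomycin is missing. That would admit faulty runs, since PMA alone activates NF-κB in essentially all T cells through protein kinase C.

Require whole-population IκBα loss and phospho-p65 gain in both T and B cells after PMA, relative to their own vehicle gates. Flag any large unshifted subset. Judge monocytes on LPS, because they lack a robust PMA response here. Published-style universal cutoffs won't help, as fully shifted peaks can overlap vehicle and donor evidence is limited. Calibrate your thresholds on pilot runs.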